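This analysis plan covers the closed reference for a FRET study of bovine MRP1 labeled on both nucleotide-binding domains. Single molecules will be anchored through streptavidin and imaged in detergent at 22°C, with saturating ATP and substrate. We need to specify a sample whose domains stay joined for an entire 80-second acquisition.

The customary choice is the catalytic glutamate-to-glutamine mutant. Although that substitution traps TmrAB, under our conditions mutant MRP1 reopens after about 30 seconds, like wild type, despite looking mostly closed. Vanadate also needs testing, since it leaves some transporters largely open.

We will therefore compare the mutant and vanadate-treated wild type against untrapped wild type, measuring closed occupancy and bleaching-corrected dwell time in recordings several dwells long. A candidate will qualify only if it is mostly closed, clearly outlasts untrapped protein and holds for the acquisition.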